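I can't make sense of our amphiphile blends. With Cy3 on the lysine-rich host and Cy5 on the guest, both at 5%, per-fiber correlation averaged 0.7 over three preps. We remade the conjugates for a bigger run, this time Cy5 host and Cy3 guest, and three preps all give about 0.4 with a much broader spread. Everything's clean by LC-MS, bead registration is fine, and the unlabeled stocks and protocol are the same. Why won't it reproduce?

Most likely the dye swap changed the mixing. Cy5 host and Cy3 guest are different molecules from your original pair, and at 5% the dyes can shift both the mean and the spread, even when attached far from the β-sheet segment. Three consistent preps each way suggest that both results are real, and neither necessarily describes the unlabeled blend. Keep them separate, since averaging need not cancel the bias.

Check first whether the dyes were sulfonated both times. Sulfonated cyanines are anionic and can bind the lysine-rich host, while plain ones are cationic and greasier, with Cy5 especially prone to stacking. Look for a stronger Cy5 shoulder near 600 nm in the fibers than in methanol.

Then make both orientations side by side at the original scale, at 5%, 1% and 0.2% label, with concentrations set by absorbance. Convergence at low loading implicates the dyes, and that shared value is the one to report if label-free measurements support it. If the new pair gives 0.7 at small scale, blame slower mixing or cooling in the bigger run.

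The swap could also have dimmed your guest channel, and noise alone lowers and broadens correlations. Compare signal to background, and image one peptide carrying a mix of both labels at matched brightness to establish your ceiling.

If the orientations still disagree, try a more hydrophilic pair such as Alexa Fluor 488 and 568, again both ways round. Either way, check the fully assembled, unlabeled blend by CD against the weighted sum of its components. A deviation suggests mixing, while a match says little if the pure spectra are similar. If the masses differ, also follow each peptide's hydrogen/deuterium exchange by mass spectrometry, alone and blended. Well mixed partners converge toward similar kinetics, while segregated ones stay distinct.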